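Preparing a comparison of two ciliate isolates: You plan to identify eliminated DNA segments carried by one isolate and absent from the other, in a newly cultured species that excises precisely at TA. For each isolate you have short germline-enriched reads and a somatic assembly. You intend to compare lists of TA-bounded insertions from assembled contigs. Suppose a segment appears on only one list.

Check for a missed call. In Paramecium, such lists omit a few percent of segments, including nearly touching pairs, so look for the same here. Map each isolate's reads to its somatic assembly and find uncalled clusters of alignment ends. Trace a few dozen, with simulated pairs and single controls, through every stage.

One hunch is that pairs get lumped together and filtered out, but they might never get that far. If you see lumping and rejection, splitting into two TA-bounded deletions is worth the first shot. Withhold "absent" wherever reads flag the site.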